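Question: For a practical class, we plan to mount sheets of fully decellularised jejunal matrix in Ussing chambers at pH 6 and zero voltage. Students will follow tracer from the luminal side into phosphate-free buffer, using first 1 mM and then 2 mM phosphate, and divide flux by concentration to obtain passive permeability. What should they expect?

Best answer: You are treating everything that crosses as diffusion, which would overstate diffusion if another process delivered tracer too. In living mouse jejunum, one does. Carriers can move a large share at these concentrations even when sparse and saturated, which is why physiologists need to reverse the gradient and look for equal fluxes.

That extra delivery requires cells with intact membranes, and your sheets have none. Phosphate simply diffuses through the water in the matrix.

Expect steady flux to double, roughly, between 1 and 2 mM, while calculated permeability stays the same. Keep stirring and temperature constant, take the slope once accumulation is linear, and divide by exposed area and donor concentration as planned.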